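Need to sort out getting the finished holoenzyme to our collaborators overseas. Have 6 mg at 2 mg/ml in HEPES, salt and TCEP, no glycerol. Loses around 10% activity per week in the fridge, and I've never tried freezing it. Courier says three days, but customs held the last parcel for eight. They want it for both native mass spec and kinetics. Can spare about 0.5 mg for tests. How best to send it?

I'd send it flash-frozen on dry ice, provided it passes a freezing test.

- Freeze 50 µl aliquots in liquid nitrogen as is, with 10% glycerol and with 10% sucrose. Thaw, spin, and compare activity and gel filtration with unfrozen material.
- Prefer no additive if it survives, since both interfere with native MS. Otherwise, ask for two rounds of exchange into 200 mM ammonium acetate just before spraying.
- Ship 100 µl screw-cap aliquots sealed in foil barrier bags, because CO2 acidifies samples. Use a courier that replenishes dry ice in customs, arrange import paperwork beforehand, send on Monday and keep half back.

If freezing fails, ship at 2 to 8 °C with refrigeration during holds. Even eleven days should cost only about 15% of the activity.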